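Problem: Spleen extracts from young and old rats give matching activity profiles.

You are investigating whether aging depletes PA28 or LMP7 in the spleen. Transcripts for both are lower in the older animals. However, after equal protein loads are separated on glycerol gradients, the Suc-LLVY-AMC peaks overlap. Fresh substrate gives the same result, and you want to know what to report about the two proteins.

Likely explanation: The assay may be working properly while missing a change in composition. Gradient activity in mouse macrophages hardly responds to removal of PA28α/β, though support for this is limited. Particles capped by 19S might supply most of the signal, but that idea is untested. Cores lacking LMP7 incorporate β5, which cuts the same substrate.

Remedy: Probe unfractionated extract from every rat for both PA28β and LMP7, normalize to loading, and base your report on those measurements. Add a PA28α antibody if that subunit might be lost selectively. Fainter bands indicate depletion despite overlapping peaks. Blot core α-subunits to see whether proteasomes as a whole have declined.

Verification: Findings are inconsistent across laboratories and may not apply to rat spleen. In particular, LMP7 deficiency has been associated with weaker, similar and stronger cleavage, and the reason remains open. Put wild-type material and knockouts for each protein through your own workflow, matching species and tissue as closely as possible. If their activities overlap within replicate variation, your peaks cannot reveal that loss. A partial decline with age may also behave differently from a knockout.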